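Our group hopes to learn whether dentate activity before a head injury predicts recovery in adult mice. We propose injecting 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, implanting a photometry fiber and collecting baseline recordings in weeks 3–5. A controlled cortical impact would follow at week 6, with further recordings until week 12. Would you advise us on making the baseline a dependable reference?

Replace that injection before collecting any baseline. It causes generalized seizures and some deaths in uninjured mice. Without an implant the seizures concentrate in weeks 6–8, just after your planned impact, where they would pass for post-traumatic seizures. If your fiber brings their onset forward to weeks 2–4, as can happen, the baseline will be compromised as well. Using each mouse as its own control cannot remove an artifact that changes with time.

Choose GCaMP6f, or dilute your stock 1:50 to 2 × 10^11 vg/mL and keep the 200 nL volume. Both nearly eliminate these seizures in unimplanted adults. If that protection holds with a fiber in place, you will have a much sounder reference.

Test it first in uninjured, implanted mice. Confirm usable fluorescence and take weekly video, EEG and EMG recordings lasting 24–48 hours, from week 2 to at least week 10. In the main study, include time-matched shams and analyze mice that seize before injury separately. Schedule the impacts only after the pilot gives good signals without seizures.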